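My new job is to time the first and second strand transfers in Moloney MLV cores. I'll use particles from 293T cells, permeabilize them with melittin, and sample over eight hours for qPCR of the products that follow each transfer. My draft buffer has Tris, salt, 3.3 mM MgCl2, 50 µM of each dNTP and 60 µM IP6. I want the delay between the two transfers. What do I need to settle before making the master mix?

I should put 6.7 mM pH-matched ATP in the mix from time zero. My draft covers the polymerase's substrates, but these cores also need millimolar ribonucleotides to work efficiently. Otherwise long DNA barely forms, and I could mistake a poor reaction for a slow second transfer. CTP would do equally well. GTP or UTP at that concentration would stabilize the cores without restoring synthesis, and more IP6 wouldn't make up the shortfall. I'll leave IP6 at 60 µM and draw every time point from one ATP-supplemented mix.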